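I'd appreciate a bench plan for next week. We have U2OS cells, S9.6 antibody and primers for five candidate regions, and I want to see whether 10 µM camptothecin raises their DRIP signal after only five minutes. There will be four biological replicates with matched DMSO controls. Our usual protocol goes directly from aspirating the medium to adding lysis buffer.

Make one change to that protocol by inserting a 15-minute recovery between the drug and the detergent. At selected loci in cultured human cells, going directly to lysis after this exposure loses transient hybrid gains altogether and understates stable ones. You could wrongly conclude that nothing happens.

Stagger your dishes. At five minutes, aspirate, rinse with PBS and return each to 37°C in fresh medium without drug. Exactly 15 minutes later, add buffer containing 0.5% SDS and 62.5 µg/ml proteinase K, then carry on with DRIP. The DMSO controls need the same rinse and wait. Include RNase H-treated aliquots, a spike-in and a negative region.

The benefit isn't established for every line or locus, so add immediately lysed treated and DMSO replicates to your first run. Retain recovery if it reproducibly increases any RNase H-sensitive gain, and drop it if all gains are at least as large without it.

Hybrids might extend or form anew during the wait, which limits claims about their original amount. Make the recovered dishes your main series and give both times in the legend.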